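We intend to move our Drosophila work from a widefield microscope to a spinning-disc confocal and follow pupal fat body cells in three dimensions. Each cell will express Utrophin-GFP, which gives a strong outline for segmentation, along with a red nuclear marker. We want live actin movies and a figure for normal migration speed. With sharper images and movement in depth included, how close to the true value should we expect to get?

The answer follows from how a speed is produced.

1. A cell moves, the microscope records its positions, and software divides each displacement by the frame interval. Longer intervals give lower speeds, so fix the interval throughout.

2. Let v be the mean speed of cells without an actin reporter at that interval. Cells from the reporter line move at v + b, where b is whatever change the line brings.

3. Imaging adds an error e, so the measured speed is m = v + b + e. Better optics can reduce e, but b belongs to the animal and survives any change of microscope.

4. A clear outline says nothing about b. In pupal fat body, Utrophin-GFP can slow cells while labelling them well, so you risk a precise underestimate. Actin stabilization may be the reason, although expression level, insertion site or genetic background could be instead. GMA-GFP can also alter speed.

5. Start with a reporter for which b can be undetectable. In these cells, that is LifeAct-GFP driven by Lsp2-Gal4 at 25°C. This preference rests on one line, so measure b for yours unless it has already been checked.

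6. Film siblings with and without LifeAct-GFP, matching age, body region and acquisition settings. Track the red nuclei in both groups so that tracking errors are comparable. Subtracting the group means then cancels v and leaves an estimate d of b.

7. Average within each pupa. With standard deviations s₁ and s₀ among n₁ and n₀ pupae, the 95% confidence interval is d ± t × √(s₁²/n₁ + s₀²/n₀), where t is the Welch critical value.

8. Compare this interval with the largest bias you can tolerate, chosen beforehand. If it is too wide to tell, add pupae. If speed has shifted, lower expression and retest, or use the reporter-free speeds.

Replace Utrophin-GFP with LifeAct-GFP, and report its speeds once the whole interval lies within your tolerance.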